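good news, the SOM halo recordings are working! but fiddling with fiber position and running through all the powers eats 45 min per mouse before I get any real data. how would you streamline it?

Nice! I'd fix the fiber geometry and stop running the full power series in every mouse, which should get you to about ten minutes.

- Glue or clamp the fiber to the probe holder at the offset that has worked, so that placing the probe places the light. For repeated sessions at one site, a cemented ferrule is even quicker.
- Pool your existing power curves to choose a dim starting power. Step up in each mouse and stop at the first clear rise in spontaneous firing, roughly 25 to 100%. Excessive suppression may abolish sensory responses and leave cortex persistently bursty, even with the light off. That risk is uncertain and varies between labs, so compare light-off rates, burstiness and responses before calibration, afterward and at the end.
- Warm up the source and measure output at the tip before the mouse is on the rig.
- Script the power check to run while the probe settles. Twenty 500 ms pulses, one every 4 s, take under two minutes per power, and a live multiunit PSTH should show the usual rise in firing.

If there's no rise by your usual power, look for blood under the fiber or a dirty connector, then allow yourself one reposition and one higher power. If it's still flat, suspect expression and check fluorescence instead of fiddling further. Photographing the expression patch against the vessels beforehand makes aiming much quicker.

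If you need dose-response data, collect it after the main experiment in ascending order, stopping if light-off activity changes.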